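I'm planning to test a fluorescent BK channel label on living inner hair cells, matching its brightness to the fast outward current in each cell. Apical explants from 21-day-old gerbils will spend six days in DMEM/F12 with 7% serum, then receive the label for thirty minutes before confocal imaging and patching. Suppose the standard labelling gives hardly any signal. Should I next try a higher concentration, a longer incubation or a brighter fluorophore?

All three assume that the target is still there after nearly a week outside the animal. A cell may keep a specialised component only as long as it receives the input that calls for it. When culture interrupts that input, even an excellent detection method can come up empty.

Your cells need resting transducer current to stay mature, and the calcium in your medium, at around a millimolar, cuts off most of it. You could end up rejecting a good label, or raising its concentration until nonspecific staining looks like success.

Post-hearing gerbil inner hair cells can be patched for eight days or more, but in ordinary medium their BK current vanishes by about day 5. The immature inward rectifier I_K1 also comes back, reaching some 100 pA by day 8. Whether the BK protein vanishes along with its current is something you would have to check.

So try the unchanged label on acute tissue first, where the fast current should be nanoamperes. If it works there, repeat the cultures with free calcium held at about 40 µM to increase transducer current. Start with 2.2 mM HEDTA and confirm the level with your serum present. That should leave you more BK current against which to judge the label.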